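Living things can look incapable when they are merely short of something that nobody thought to provide. Two things I've been reading suggest this.

Cultured retinal cells are moved into clear buffer so that nitric oxide can be measured by fluorescence. With pyruvate present, red light raises the signal. Without fuel, it does nothing detectable, possibly because the response depends on respiration.

Fly larvae abandon yeast contaminated with Erwinia bacteria when it sits on nutrient agar, but stay when it sits on plain agar. The bacteria probably need more than yeast to produce repellents. In both cases, an innocent-looking background limits the result.

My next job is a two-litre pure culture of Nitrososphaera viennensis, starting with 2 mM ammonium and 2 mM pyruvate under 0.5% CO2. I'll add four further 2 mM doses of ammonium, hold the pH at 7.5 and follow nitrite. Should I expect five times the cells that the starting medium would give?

I'm multiplying the work while leaving the background supplies fixed, so whichever runs out first will set my yield. The starting medium could become my bare buffer or plain agar partway through.

Pyruvate is the likely limit, though here it is consumed removing peroxide and isn't the fuel. There is also no blank result to warn me, because these cells can stop multiplying and keep making nitrite. I should expect roughly three times the cells, while nitrite suggests five.

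So pyruvate must follow cumulative ammonium, at no less than one to two. My total of 10 mM calls for 5 mM. I'll add 0.75 mM with each of the four doses, and count cells after the later ones to check that they're still increasing.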